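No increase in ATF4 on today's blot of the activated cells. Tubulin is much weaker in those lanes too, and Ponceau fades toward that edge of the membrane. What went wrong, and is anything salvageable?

Most likely the transfer was poor at that edge, so this blot can't tell you whether ATF4 rose. With Ponceau and tubulin both fading, those lanes simply have less protein on the membrane. Uneven contact or worn pads would do it. The other candidate is underloading, especially if activation cost you cells and you loaded by volume.

Check the Ponceau image first. A smooth fade that ignores lane boundaries, or a weak ladder on that side, points to transfer, while steps between lanes point to loading. If you kept the gel, stain it with Coomassie. Extra protein left at that edge confirms a transfer problem.

If the fade is mild and ATF4 is clearly detectable, normalizing to total protein gives a provisional hint, but I wouldn't report it. Reprobing won't restore missing protein, so the real salvage is your remaining lysate.

Recheck its concentration and rerun 20 to 30 µg per lane, alternating control and activated samples away from the edges. Use fully wetted pads, roll out bubbles and check Ponceau before blocking. Include cells treated with 1 µM thapsigargin for four hours as a positive control, looking near 50 kDa. If that works and your samples stay flat on an even blot, try a time course, washing and lysing quickly on ice because ATF4 turns over fast.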